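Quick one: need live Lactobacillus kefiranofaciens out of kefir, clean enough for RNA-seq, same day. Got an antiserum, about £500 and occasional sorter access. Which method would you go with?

I'd use your antiserum with magnetic beads, which should fit £500, takes two to three hours and avoids waiting for the sorter. Buy beads against the antiserum's host IgG, and first check that it distinguishes your target from other kefir lactobacilli, especially L. kefiri and L. helveticus. Preadsorb it against any that bind.

Homogenise the sample, including grains if they suit your question, since they are rich in this species. Disperse casein in cold 2% sodium citrate, filter at 40 µm and remove yeast at about 300 g for two minutes. Pellet the bacteria and wash twice to reduce kefiran, which can mask antigens. Incubate about 10^9 cells with 1:100 antiserum in PBS with BSA for 20 minutes, wash, add beads for 20 minutes and wash three times on the magnet.

Keep everything cold and bead-beat straight into RNA lysis reagent, saving a live aliquot first. Expression can shift during handling, so also stabilise some unseparated sample immediately. Check purity by qPCR in a pilot. If other species stay stuck to your target, 0.25% trypsin-EDTA for 15 minutes at 37 °C between bead binding and the magnet may free them by cutting surface proteins. Check that capture survives, and use it only if essential, since warm digestion can alter expression.

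Use the sorter if beads leave too many contaminants, accepting lower RNA yield. If you only need the transcriptome and the target is abundant, sequencing total rRNA-depleted RNA and mapping to the community's genomes preserves expression better.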